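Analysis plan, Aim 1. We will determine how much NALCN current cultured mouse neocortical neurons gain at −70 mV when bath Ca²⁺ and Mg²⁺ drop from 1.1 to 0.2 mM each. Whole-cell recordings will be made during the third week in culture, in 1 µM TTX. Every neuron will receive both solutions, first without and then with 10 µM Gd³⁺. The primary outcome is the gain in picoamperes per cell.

Reading the Gd³⁺-sensitive gain at −70 mV is the natural first choice, but low divalents can also recruit a voltage-dependent, Gd³⁺-blocked outward current that masks NALCN there. We will therefore step from −100 to −50 mV and compute D(V), the low-minus-normal current without Gd³⁺ minus that with Gd³⁺. Provided D(V)/V plateaus near −100 mV, where contamination appears minimal, we will report 0.7 × D(−100), which assumes reversal at 0 mV, alongside D(−70). This rough estimate is not an upper bound. It treats NALCN as ohmic, and conductance loss with hyperpolarization, which can occur in cell lines, would make it too low.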